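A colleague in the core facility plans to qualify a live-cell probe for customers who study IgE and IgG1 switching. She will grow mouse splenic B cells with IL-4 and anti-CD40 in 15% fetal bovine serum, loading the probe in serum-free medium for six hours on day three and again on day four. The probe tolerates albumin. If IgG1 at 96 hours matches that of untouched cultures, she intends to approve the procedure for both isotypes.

Review: This test could approve a procedure that lowers customers' IgE readings. Fetal bovine serum supplies glucocorticoid activity that acts directly on these B cells to support IgE switching. Two 6-hour absences reduce the IgE-positive fraction even with both stimuli present, whereas IgG1 remains close to normal. Her acceptance test is blind to that loss.

The most important revision is to include 2% B-27 in both loading periods. It contains corticosterone and brings IgE switching fully back, and its albumin is acceptable for this probe. For probes that require protein-free loading, the facility should specify 100 ng/mL corticosterone or dexamethasone. Loading medium should still contain 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40, and cells should be washed and returned to serum afterward.

She also needs to stain for IgE itself. Because added steroid has its own effects, the probe-free controls must receive the same loading periods and supplement. She should write B-27 into the procedure and base approval on both isotypes in those matched cultures.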